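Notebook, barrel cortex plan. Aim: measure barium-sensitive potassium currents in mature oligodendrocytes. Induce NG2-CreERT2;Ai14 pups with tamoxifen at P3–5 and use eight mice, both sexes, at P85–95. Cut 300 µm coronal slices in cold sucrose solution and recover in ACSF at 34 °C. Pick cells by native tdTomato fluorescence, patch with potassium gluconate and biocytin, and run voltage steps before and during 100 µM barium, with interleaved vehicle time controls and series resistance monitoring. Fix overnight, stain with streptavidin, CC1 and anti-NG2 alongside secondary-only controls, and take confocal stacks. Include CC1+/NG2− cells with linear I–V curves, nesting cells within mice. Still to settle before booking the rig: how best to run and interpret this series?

Nearly three months separate induction from recording, ample time for labelled precursors to become mature oligodendrocytes. Precursors and pericytes will also be red, but morphology and the CC1/NG2 stain should exclude them. Dialysis may dim tdTomato, and biocytin may pass through gap junctions, yet the patched cell should usually remain identifiable as the most strongly filled.

Barium at 100 µM should block most Kir4.1 current at negative potentials, although block weakens with depolarisation. At a rough flow of 2 mL per minute, the bath exchanges within a few minutes, comfortably inside a normal recording. The vehicle controls cover rundown over that period.

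The closer contest is between membrane and series resistance. A mature oligodendrocyte may have an input resistance of roughly 20–50 MΩ, against roughly 10–20 MΩ through the pipette. For illustration, a 30 MΩ cell behind 15 MΩ receives only two thirds of each commanded step. If barium raises the cell's resistance to 120 MΩ, it receives nearly nine tenths. Subtracting those traces compares different membrane voltages, and a true conductance loss of 25 nS appears as about 15 nS. This happens even with perfectly stable access, so monitoring and vehicle controls would not remove it. Series resistance also straightens I–V curves, making linearity weaker evidence of maturity than the staining.

The series is worth booking with one precaution: account for series resistance by compensating as far as is stable and correcting the remaining voltage error, so that baseline and barium currents are subtracted at matched membrane voltages. Without this, underestimation is very likely, although its size depends on the access achieved. The result is best read as barium-sensitive conductance seen from the soma, since distant myelin will probably remain poorly clamped.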